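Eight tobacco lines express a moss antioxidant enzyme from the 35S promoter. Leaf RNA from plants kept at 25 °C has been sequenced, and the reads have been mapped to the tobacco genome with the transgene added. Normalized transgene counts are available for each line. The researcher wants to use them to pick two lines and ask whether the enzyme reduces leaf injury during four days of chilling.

Sequence chilled plants alongside warm ones, and select on the chilled counts. The reason follows from how counts arise.

Let a transcript be made at rate s and decay with rate constant k. Its abundance obeys dm/dt = s − km, which settles at m = s/k. Normalized counts are roughly proportional to m, so the existing data estimate s/k in the warm.

Now let chilling multiply synthesis by a and decay by b. Abundance approaches:

m(cold) = m(warm) × a/b

Protection depends on m(cold). A constitutive promoter fixes neither multiplier, and insertion sites can make them differ between lines. Halving synthesis while doubling decay would leave a quarter of the transcript, possibly concealing a real benefit.

Therefore, sample all lines and wild type at the assay's temperature, stage and scoring time, with warm controls and at least three independent pools per condition. Normalize against genes unaffected by chilling, rank by cold abundance, and report retention, m(cold)/m(warm). A shared decline exceeding replicate variation makes a negative injury result inconclusive.

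The algebra shows that loss is possible. How often it happens is unknown.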